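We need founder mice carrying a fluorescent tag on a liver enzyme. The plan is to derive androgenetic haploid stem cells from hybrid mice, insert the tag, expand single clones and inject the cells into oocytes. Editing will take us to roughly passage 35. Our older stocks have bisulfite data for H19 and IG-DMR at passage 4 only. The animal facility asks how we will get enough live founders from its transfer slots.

Founder yield depends on paternal imprints surviving until injection, so settle the culture schedule before editing.

1. Keep feeders, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF present from blastocyst plating onward. Establish zona-free blastocysts in supplemented DMEM with 15% fetal bovine serum, because serum-free outgrowths do not survive passaging.
2. **At the first or second passage, leave serum for good.** Use DMEM/F12 and Neurobasal (1:1) with N2, B27 and 2 mM GlutaMAX. Cells kept in serum slowly lose imprints and give fewer pups, even with the inhibitors.
3. Retest older stocks, since passage 4 data cannot vouch for later cultures. Replace depleted lines, as changing medium will not restore lost imprints.
4. Edit in the serum-free medium, sorting regularly for haploids.
5. Bisulfite-sequence every edited clone and choose those highly methylated at both regions. Siblings can differ severalfold in birth rate, whereas passage 35 alone is no reason for rejection.
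6. Deliver a pilot transfer by caesarean, because natural births hide growth-retarded pups. Supporting evidence comes from few lines, so budget from your pilot.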